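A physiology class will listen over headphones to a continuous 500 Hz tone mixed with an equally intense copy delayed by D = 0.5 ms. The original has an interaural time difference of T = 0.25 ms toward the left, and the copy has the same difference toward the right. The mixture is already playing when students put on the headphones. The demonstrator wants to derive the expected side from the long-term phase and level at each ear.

Broadband noise fluctuates within each cochlear band, and with a delayed copy, its rising envelopes carry timing that favors the lead. One band's level difference can then mislead. This steady tone has neither envelope rises nor other bands, so ordinary sinusoid addition suffices.

Two unit sinusoids separated by τ sum to amplitude 2|cos(πfτ)| at frequency f. On the left, τ = D+T, giving 0.77. On the right, τ = D−T, giving 1.85. Both sums have the same phase. The right ear is therefore about 8 dB stronger, with no opposing timing cue, so predict right.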